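Measuring the dye in a batch of virus-like particles is supposed to tell you how well their surfaces have been labelled. However, membrane vesicles from the producing cells come through the same purification, and this minority can hold almost all the dye.

Weighing a living cell is supposed to tell you how fast it builds itself. Early in division, though, swelling can add to the gain, possibly because ions enter. Both methods respond to more than their target, and so overestimate it.

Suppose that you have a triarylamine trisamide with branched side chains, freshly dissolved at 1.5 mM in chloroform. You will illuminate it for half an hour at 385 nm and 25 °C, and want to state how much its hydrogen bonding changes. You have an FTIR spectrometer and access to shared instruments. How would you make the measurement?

Before adopting the standard readout, ask whether it also responds to something besides its target. Here it does, because illumination partly oxidises the solute.

| Reading | Credited to | Other contributor |
|---|---|---|
| Total dye | Virus-like particles | Vesicles |
| Mass gain | Biosynthesis | Swelling |
| Free N–H loss | Hydrogen bonds | Oxidised species |

Like swelling, oxidation starts just when the interesting change is expected, so it can pass for assembly. Like the vesicles, radical cations matter beyond their numbers, though for a different reason. A few percent modify the spectra of several times as many molecules, apparently through mixed-valence association, so subtracting their percentage fails.

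Record the dark spectrum immediately before exposure, then a time series, keeping a dark control of matching age and thermal history. Calculate bonding from the 3433 cm⁻¹ area relative to that of fully dissociated neutral molecules, and measure radicals by EPR against TEMPO. Report "X% before, at most Y% after, with R% radicals". Read the 3200 and 1566 cm⁻¹ bands as signs of oxidation. To claim real assembly, require growth beyond the control at 3290 and 1655 cm⁻¹, backed by prompt small-angle scattering.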